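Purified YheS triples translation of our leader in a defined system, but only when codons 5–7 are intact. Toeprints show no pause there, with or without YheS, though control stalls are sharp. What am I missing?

My best bet is that codons 5–7 cause peptidyl-tRNA drop-off or ribosome destabilisation, which YheS prevents. Toeprinting only sees ribosomes that remain bound, so an abortive event could leave no band.

1. Try trapping them with ATPase-deficient YheS-EQ2 (both catalytic glutamates changed to glutamine). This can work for the related EttA but needs validating for YheS. Toeprint intact and mutant leaders with buffer, 5 µM YheS or 5 µM EQ2, looking for an internal EQ2 band unique to the intact leader. Expect a start-codon band too, and lower EQ2 if that's all you see.
2. Test drop-off directly, since trapping doesn't prove it. Translate intact and mutant leaders with labelled methionine, with and without YheS, then pellet the ribosomes. Run both fractions on acid-urea gels, with and without peptidyl-tRNA hydrolase treatment. Short, hydrolase-sensitive peptidyl-tRNA in the supernatant that declines with YheS would support this.
3. A real stall may not survive primer extension, even though your stable controls do. Look for ribosome-bound peptidyl-tRNA in those pellets, and try earlier sampling with a shorter extension. Check downstream too, since these residues could act from inside the exit tunnel.
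4. Those codons may affect initiation through RNA structure. Compare synonymous changes with amino acid substitutions, and measure start-codon toeprints with and without YheS. Sensitivity to synonymous changes points towards RNA or decoding rather than the peptide.

Check your absolute yields before any of this. If the mutant is high without YheS, the codons impose a barrier that YheS relieves. If it stays low, you may have removed a recognition element or introduced another bottleneck.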